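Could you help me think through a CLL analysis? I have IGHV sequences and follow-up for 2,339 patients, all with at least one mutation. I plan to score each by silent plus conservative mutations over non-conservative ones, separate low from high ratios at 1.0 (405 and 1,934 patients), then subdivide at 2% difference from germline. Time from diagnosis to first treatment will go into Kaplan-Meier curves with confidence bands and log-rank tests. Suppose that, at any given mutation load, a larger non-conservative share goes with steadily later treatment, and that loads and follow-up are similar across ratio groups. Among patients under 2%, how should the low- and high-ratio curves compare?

Let's start with which way the score runs. Non-conservative mutations sit in the denominator, so our low-ratio patients have the larger non-conservative share. Under your supposition, they are treated later at any given load, and similar loads and follow-up let us carry that over to the groups.

We might worry that 1.0 is an arbitrary place to cut. To reverse the ordering, though, the relationship would have to change direction somewhere, and we have assumed it is steady. Moving the line changes the gap and the group sizes, but not which curve is higher.

We should also consider that under 2% means only about one to five mutations, so ratios are coarse and some denominators are zero. Those patients have no non-conservative share and belong in the high group. Ties at 1.0 just need a fixed rule, and neither issue disturbs the ordering.

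So among patients under 2%, we expect the low-ratio curve to lie above the high-ratio curve when plotting the proportion still untreated, with a longer median time to first treatment. Its confidence band will probably be wider because it draws on only part of the 405, and log-rank significance will depend on the gap and the number treated.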